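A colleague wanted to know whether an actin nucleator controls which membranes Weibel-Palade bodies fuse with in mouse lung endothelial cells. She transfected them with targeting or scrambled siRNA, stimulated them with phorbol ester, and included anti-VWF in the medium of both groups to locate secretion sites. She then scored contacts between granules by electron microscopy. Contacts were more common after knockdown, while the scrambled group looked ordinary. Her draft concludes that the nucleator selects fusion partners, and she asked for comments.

The comparison does not support that conclusion, because matching the antibody across groups does not remove an interaction. Antibody traps VWF, with little consequence in otherwise normal cells. Disrupting actin leaves fused granules open for minutes, but does not by itself increase fusion into them. The combination produces a large increase, probably because stuck cargo holds up clathrin-mediated membrane retrieval. Her knockdown could be supplying the second obstacle to release.

She should repeat both transfections with and without antibody during stimulation. All samples should then be fixed and labelled for external VWF with antibody and 10 nm gold, without permeabilisation. Serial sections will give the share of fused granules clearly touching another, as a proxy for fusion.

Knockdown minus scrambled without antibody estimates the nucleator's contribution. Any additional difference with antibody is the interaction and should be read as obstructed release. Even a surviving effect could reflect poor release or retrieval. This behaviour is established only narrowly, so her new groups must show whether mouse cells share it.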